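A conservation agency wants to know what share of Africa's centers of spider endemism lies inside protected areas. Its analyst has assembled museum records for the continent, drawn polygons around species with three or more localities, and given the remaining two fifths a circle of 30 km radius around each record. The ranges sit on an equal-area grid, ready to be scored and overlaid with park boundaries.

A spider collected once is mapped at 2,827 km², even if it occupies 100,000. Weighting by inverse area, 1/A, then inflates its local contribution 35-fold. Collecting sites become centers, and the overlay partly measures whether collectors favored parks.

Adding a constant c to each area reduces that inflation to (100,000 + c)/(2,827 + c). A buffer-sized constant still leaves about 18-fold. Reaching 2.5-fold takes about twenty buffer areas, so c must approach the ranges these spiders might really have.

Start, therefore, with **w = 1/(A + 60,000 km²)** for every species. Sum by cell and take the top 10% of land. Repeat with c at 0, 5,000, 15,000, 30,000 and 120,000 km², keeping the smallest value at which isolated specks largely fade while well-documented small centers persist. The starting value is unvalidated, and poor dispersers may need less, since excessive damping approaches plain richness.

Check the surviving centers against smoothed record density, then calculate protected coverage and report how it varies with c.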